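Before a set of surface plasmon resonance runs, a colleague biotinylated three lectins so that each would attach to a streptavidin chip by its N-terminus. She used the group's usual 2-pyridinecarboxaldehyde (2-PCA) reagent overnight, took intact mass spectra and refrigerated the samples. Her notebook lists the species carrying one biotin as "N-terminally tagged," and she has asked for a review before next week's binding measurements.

The spectra count biotins without locating them. On some proteins, 2-PCAs form lasting adducts at sites other than the N-terminus or lysine, so uniform orientation is unproven. How often this happens is unknown. Because selectivity and stability depend on the pairing, she should try several reagents on each lectin, comparing spectra before and after dialysis. Persistent double labeling would make the single-biotin species suspect too, calling for peptide mapping or another reagent. She should then follow label loss under dialysis and choose whichever leaves the most correctly placed single biotin on measurement day.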